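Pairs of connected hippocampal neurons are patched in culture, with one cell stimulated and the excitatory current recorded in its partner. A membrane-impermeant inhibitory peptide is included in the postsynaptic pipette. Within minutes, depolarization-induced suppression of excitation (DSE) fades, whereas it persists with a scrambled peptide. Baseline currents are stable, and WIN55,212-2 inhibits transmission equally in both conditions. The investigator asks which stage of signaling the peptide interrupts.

Write suppression as D = R(S), where S is the endocannabinoid supplied by the postsynaptic cell and R describes the response of the presynaptic terminal. A smaller D requires a change in S, R or both.

When a treatment can reach the terminal, normal WIN inhibition cannot establish that R is unchanged. High-efficacy agonists can mask impaired CB1, probably through receptor reserve, so 2-AG and the partial agonist THC are then needed. Results on that masking are mixed across laboratories, and it should be checked wherever terminals are exposed.

Here, however, the peptide is delivered acutely inside the postsynaptic neuron and cannot cross membranes. The receptors sit on another cell. R is therefore unchanged, consistent with the WIN result, and the fall in D implies a fall in S. Extra agonist curves are unnecessary.

Proceed with the ordinary analysis. Calculate DSE as 100 × (1 − amplitude after depolarization/baseline amplitude), and compare active and scrambled peptides at matched times after break-in. Attribute the loss to a postsynaptic step in triggering, making or releasing the endocannabinoid.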